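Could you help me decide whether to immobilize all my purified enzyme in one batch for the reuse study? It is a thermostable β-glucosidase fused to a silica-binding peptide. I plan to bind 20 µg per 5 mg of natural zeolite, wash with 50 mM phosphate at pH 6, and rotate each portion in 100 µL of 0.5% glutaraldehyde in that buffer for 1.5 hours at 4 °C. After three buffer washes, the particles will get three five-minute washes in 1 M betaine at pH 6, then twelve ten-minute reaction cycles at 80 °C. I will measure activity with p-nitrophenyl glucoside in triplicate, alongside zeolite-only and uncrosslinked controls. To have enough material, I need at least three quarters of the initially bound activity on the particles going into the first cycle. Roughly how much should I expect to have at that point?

Your enzyme is held on the zeolite by a peptide, and peptides of this kind usually rely heavily on positively charged residues. Glutaraldehyde reacts with lysines and the amino terminus, so it can alter the very groups doing the binding. Zeolite has no amines, which means the treatment creates no covalent anchor to replace that grip.

Crosslinking could still hold the enzyme in place by joining neighbors into a network, but you are loading only 4 mg per gram. I would expect fairly sparse coverage, so much of the reaction may occur within single molecules or oligomers. Meanwhile, 0.5% glutaraldehyde is about 50 mM, probably a few hundred times the amount of lysine present. The cold and pH 6 will slow it, but ninety minutes allows appreciable modification. Some enzyme could stay bound but lose activity, since thermostability does not protect against chemical damage, and some could leave fully active in the supernatant.

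The washes give loosened enzyme six more chances to leave. Betaine is generally kind to folded proteins, so I am not worried about denaturation. It has no net charge at this pH, but at 1 M its quaternary ammonium group may still compete for the surface and displace enzyme that was never tied into a network. It also cannot quench glutaraldehyde, because it has no reactive amine. Remaining protein-bound aldehydes could react further on heating, although that loss, like any thermal decay, would come after the point you are asking about.

Your zeolite-only control will handle background color, and the uncrosslinked control will help show what the treatment costs, but neither gives you the enzyme back. For planning, I would expect roughly a third to a half of the initially bound activity to remain. That is a loose estimate, and it could be considerably lower or higher, but I would not count on three quarters.

So don't commit the whole batch yet. Take three 20 µg portions through the last betaine wash, with uncrosslinked partners, and assay the particles before and after. Assay the supernatants and washes too, so you can tell release from inactivation, and scale up only once the particles clear your threshold.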